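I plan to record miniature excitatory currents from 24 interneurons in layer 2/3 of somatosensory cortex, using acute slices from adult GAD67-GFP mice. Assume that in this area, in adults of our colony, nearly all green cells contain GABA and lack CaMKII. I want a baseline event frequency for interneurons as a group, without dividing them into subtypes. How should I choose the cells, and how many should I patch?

Choose them by fluorescence and count them as interneurons.

A green label misleads when it also marks excitatory cells. That happens in basolateral amygdala slices from AAV-injected VIP-IRES-cre::GAD65-EGFP mice, where roughly a quarter of patched green cells are principal neurons and each cell needs independent identification. What decides your case is that green cells contain GABA and lack CaMKII in your own region, colony and age group. That is the evidence needed to trust a reporter, and you have it.

Find layer 2/3 under transmitted light, switch briefly to fluorescence, and select a healthy green soma below the damaged surface. Confirm that the pipette is on that soma before sealing. Record in tetrodotoxin with your usual voltage-clamp solutions, monitor series resistance, and apply the same event detection settings throughout. Spread the recordings over several mice, and note which animal each came from.

Allow extra attempts only for your normal losses from poor seals and unstable access, and patch green cells until you have 24 good recordings.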